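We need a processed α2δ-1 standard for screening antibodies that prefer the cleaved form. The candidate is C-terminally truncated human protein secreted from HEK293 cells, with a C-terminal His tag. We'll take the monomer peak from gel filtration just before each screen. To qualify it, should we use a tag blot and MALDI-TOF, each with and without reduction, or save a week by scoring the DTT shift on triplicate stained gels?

Aggregation is the usual concern with a screening antigen, but taking a fresh monomer peak covers that.

I'm more concerned about certifying a standard by where its band sits. Treatments can alter migration without altering chain composition, and such an effect will repeat faithfully in every replicate.

Your candidate behaves in exactly this way, for reasons still unknown. DTT takes it from roughly 200 to 180 kDa, a convincing imitation of δ leaving, although it is mostly a single chain. All three gels would pass it, and you might then discard the very antibodies you want because they bind your "cleaved" standard poorly.

Spend the week, since the shift can't establish processing however well it fits. On the blot, ask whether the His tag stays in the large band after reduction. If it does, that material is uncleaved. Released, tagged δ runs near 25 kDa, so keep that region. For MALDI-TOF, reduce with 10 mM DTT overnight at 4 °C, desalt, and measure in linear mode in sinapinic acid beside an unreduced aliquot. Expect this candidate to fail, and accept a standard only if reduction strips the tag from its main species and removes about 11 kDa plus glycans.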